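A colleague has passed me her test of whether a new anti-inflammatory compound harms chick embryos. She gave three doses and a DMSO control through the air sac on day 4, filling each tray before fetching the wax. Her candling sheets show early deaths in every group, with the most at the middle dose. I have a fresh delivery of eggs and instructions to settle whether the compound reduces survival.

Patchy deaths like these can arise when dosed eggs stand for different lengths of time. At day 4 the embryo rises to the highest point of the yolk, which in a tray puts it beneath the air sac and probably in contact with strong DMSO. A few minutes there is reportedly enough to increase losses. Perhaps her middle dose simply waited longest for the wax, in which case copying her routine would settle nothing.

I will keep molten paraffin at my elbow and take randomised eggs singly, rotating among treatments. Each gets 20 µl on the undamaged inner membrane, is sealed, and goes straight onto its side. My pen and the next egg can wait until it is down. It then stays horizontal in the incubator.

My explanation is only a suspicion, and the warning itself lacks a controlled test. I will rehearse with DMSO-only and uninjected eggs to see whether my handling is gentle enough. If the compound then seems harmless, I will confirm that it reached the plasma.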